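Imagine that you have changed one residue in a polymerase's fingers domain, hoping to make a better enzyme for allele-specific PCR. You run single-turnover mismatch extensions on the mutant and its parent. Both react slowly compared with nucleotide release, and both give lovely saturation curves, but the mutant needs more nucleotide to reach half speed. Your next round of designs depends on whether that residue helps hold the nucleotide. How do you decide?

Nearly everyone starts by dividing one midpoint by the other and calling the ratio lost affinity. But you measured how fast product appears. Suppose a second nucleotide binds feebly and helps the first react. The rate then keeps growing after the site is filled, and a perfectly handsome curve can have its midpoint around ten times too high. Your mutation might have changed only that assistance.

So watch binding itself, in both proteins. Give each a fluorescent reporter of closure that preserves activity and fidelity. Supply excess DNA with a dideoxy primer, titrate from well beneath the midpoint, correct for dilution and inner filtering, and fit the net Kd.

Then restore the 3′-OH, because its absence can change the answer. Collect matched stopped-flow and quench data, and fit each protein's raw traces globally, allowing a second nucleotide only when simpler models fail. Now compare the net Kd values and choose your designs.

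I should stress that this second site is an inference from one polymerase with one mismatch. Your own binding data will tell you whether there is any gap to explain.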